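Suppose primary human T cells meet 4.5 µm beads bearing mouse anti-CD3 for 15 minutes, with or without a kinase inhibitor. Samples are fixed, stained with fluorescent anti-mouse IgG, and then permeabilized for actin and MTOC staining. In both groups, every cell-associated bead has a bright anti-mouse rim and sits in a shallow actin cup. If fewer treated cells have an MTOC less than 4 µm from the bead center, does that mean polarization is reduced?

Dismissing this difference as bead uptake would discard a valid result. A bead's radius is 2.25 µm, so a center distance below 4 µm places the MTOC within 4 − 2.25 = 1.75 µm of its surface. That geometry holds for external and engulfed beads alike, which makes distance ambiguous when T cells take beads up.

Here, antibody reached every bead before permeabilization, so none was enclosed, and the shallow cups exclude deep wrapping. Proximity therefore means proximity to an external contact. Conclude that the inhibitor reduces polarization at this time point.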